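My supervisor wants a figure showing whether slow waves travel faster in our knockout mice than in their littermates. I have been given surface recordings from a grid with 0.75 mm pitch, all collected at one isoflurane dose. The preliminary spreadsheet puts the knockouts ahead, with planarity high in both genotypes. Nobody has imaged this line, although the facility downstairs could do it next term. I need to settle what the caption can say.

For now, I can only say "apparent speed at 0.75 mm." The knockouts might have more contorted waves, whose local timing gradients partly cancel on this grid. Since speed is the inverse gradient magnitude, even slower waves could then come out faster. High planarity settles nothing, because the same averaging produces it. I will name that alternative and request fine imaging of both genotypes. Then I will coarsen those signals stepwise to 0.75 mm, redetecting waves each time, and see whether the speed curves cross. Thinning my existing grid could expose sensitivity, but a stable answer would not exclude finer structure.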